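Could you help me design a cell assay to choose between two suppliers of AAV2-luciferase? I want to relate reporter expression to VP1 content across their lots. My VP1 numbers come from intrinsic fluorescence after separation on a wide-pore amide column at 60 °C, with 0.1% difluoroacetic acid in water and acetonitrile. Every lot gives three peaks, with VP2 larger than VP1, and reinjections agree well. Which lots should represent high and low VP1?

Remeasure VP1 near 25 °C before picking lots. At 60 °C, VP1 overlaps VP2 and loses area to it, which can halve their apparent ratio and flip their ranking despite three repeatable peaks.

Use a shallow gradient and allow for later elution. The evidence for this temperature is limited, so check resolution, recovery and carryover with one lot at 25, 45 and 60 °C. From resolved peaks, calculate copies as 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ), with A as area and W as tryptophan count. Choose your high and low lots from those values.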